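Anyone pulsing RNA into bead-bound vesicles would assume that whatever survives washing and nuclease lies inside them. Some actually clings to the beads, so pulsed and unpulsed samples look alike and real loading is obscured.

Analysts trapping lead on DNA-coated beads meet something similar. In dilute salt, backbone and support catch metal whatever the sequence, flattering the DNA's selectivity. Each signal includes unintended binding.

Exercise

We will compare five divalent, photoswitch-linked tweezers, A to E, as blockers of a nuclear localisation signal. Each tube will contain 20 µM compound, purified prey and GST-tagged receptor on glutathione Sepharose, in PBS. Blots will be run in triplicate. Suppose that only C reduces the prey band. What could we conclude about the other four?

Solution

Binding is being scored on a solid, and a large surface can gather dissolved material through many slight attractions. Sepharose stands where the other beads did, and tweezer where the RNA or metal did. Adsorbed compound is unavailable for blocking and may hold prey on the resin, so good inhibitors could be rejected. Carrier RNA and magnesium help in the earlier cases, but neither is an established cure here.

We could conclude nothing about their potency. These tweezers can bind glutathione Sepharose, and C may merely be the one that doesn't. Retest all five by anisotropy. Preincubate 50 nM labelled signal peptide with 20 µM compound, because a preformed tight complex may not yield. Titrate in receptor, and compare each apparent KD with the solvent value.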